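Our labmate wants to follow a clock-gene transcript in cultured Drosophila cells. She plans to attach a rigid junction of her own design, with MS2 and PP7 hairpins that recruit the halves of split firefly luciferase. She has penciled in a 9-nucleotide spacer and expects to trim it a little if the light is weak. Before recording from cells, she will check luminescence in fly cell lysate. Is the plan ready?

Most people would start by trimming a dim tag, assuming that closer means brighter. That rule fails for split NanoLuc on one rigid MS2/PP7 scaffold in lysate: shortening from 21 nucleotides to 11 loses the signal, while 3 is bright. She should check for such a dip, though it is not established for her junction or in cells.

Why it occurs is only partly understood. The spacer probably turns the halves around a helix, away from each other and then back. Yet altering hairpin stem lengths, which should turn them too, does little, and the dark tag might be misfolded. A brightness screen cannot settle this, but it selects a working tag either way.

She should titrate RNA in reporter lysate, stay below the excess that lowers signal, and compare equal amounts of spacers 3, 5, 7, 9, 11 and 21 in both hairpin orders. She needs no-RNA, binding-defective and flexible-tag controls. M-3-P, the established MS2-first, 3-nucleotide tag, works with split firefly luciferase in lysate and makes a useful reference.

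She should take 9 into cells if it is near the brightest and well above the negatives, and otherwise take the brightest.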